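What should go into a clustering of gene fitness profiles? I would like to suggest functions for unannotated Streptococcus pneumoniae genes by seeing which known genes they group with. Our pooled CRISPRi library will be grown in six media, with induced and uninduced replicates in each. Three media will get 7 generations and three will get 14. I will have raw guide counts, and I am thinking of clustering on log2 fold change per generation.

**Best answer:** Use one generation number for all six media if you can. In a pooled pneumococcal CRISPRi library, log2 fold changes at 14 generations are not a simple multiple of those at 7. Per-generation values could therefore group genes by screen length as well as function.

If you cannot, plot long-screen against short-screen fold changes and flag guides with near-zero counts. Divide by generations if the line is straight with slope near two. If only flagged guides bend away, keep them as bounds and scale the remainder.

For any other shape, harvest one medium at both lengths with identical handling. A mismatch that disappears points toward medium or handling, and should stay in your data. If it survives, repeat with equal generations or try cyclic LOESS, which aligns samples along smooth curves:

1. Convert to counts per million. Average each medium's uninduced replicates into a baseline, b, and discard poorly covered guides.
2. Calculate strain doublings as n = m + log2((x + 0.5)/b), where x is induced abundance and m is culture generations.
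3. Arrange these in a matrix N, guides by induced samples. Get n* from limma's normalizeBetweenArrays(N, method="cyclicloess").
4. Rebuild induced counts as b × 2^(n* − m), rescale to the original sample totals, and round. Keep uninduced counts raw.
5. Replot, then fit ~ condition * exposure in DESeq2. With a slope near one, code exposure as induced/uninduced so you don't correct twice. Otherwise use centered, scaled generations of induction, counting uninduced as zero.
6. Test interactions with lfcThreshold=1 and alpha=0.05, remembering that the coding sets the threshold's units. Cluster the fitted knockdown effects.

**Comment:** Will that definitely fix my clusters?

**Reply:** No. This recipe's accuracy is unproven, and it assumes most guides act alike across media, so it can remove a real broad response. Cluster with and without it, and test individual mutants before assigning any function that appears only after correction.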